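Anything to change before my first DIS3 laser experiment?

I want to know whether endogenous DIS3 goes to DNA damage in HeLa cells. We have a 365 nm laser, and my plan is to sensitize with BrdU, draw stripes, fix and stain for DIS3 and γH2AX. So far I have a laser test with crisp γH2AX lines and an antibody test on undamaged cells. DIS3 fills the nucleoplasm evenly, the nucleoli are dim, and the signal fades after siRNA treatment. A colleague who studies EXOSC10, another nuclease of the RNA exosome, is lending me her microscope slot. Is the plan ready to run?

Best answer: Yes, run it as planned.

The standard protocol gets into trouble when a protein sits mostly in nucleoli, as your colleague's EXOSC10 does. The nucleoli outshine everything else and probably leave little protein free to reach the damage, so real stripes get missed. In that case, an hour in 40 nM actinomycin D before irradiation preferentially inhibits RNA polymerase I and releases the protein into the nucleoplasm.

Your antibody test shows that DIS3 is already in the nucleoplasm, with dim nucleoli. It gives clear stripes without the drug, which would only add nucleolar stress and a DNA intercalator to your experiment. Proceed as follows.

1. Seed the cells on gridded glass so that you can find the irradiated fields again, and incubate them overnight with 10 µM BrdU.
2. Draw the stripes in your normal imaging medium, using the settings that gave crisp γH2AX lines. Note the time for each field, and leave one sensitized dish unirradiated to show the background.
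3. Fix separate dishes at a few intervals. Thirty minutes and one or two earlier times make a reasonable start.
4. Stain for DIS3 and γH2AX together. Include an irradiated sample without the DIS3 primary antibody, so that you can tell whether the bright damage marker leaks into the other channel.
5. Image all dishes with the same settings. Find each stripe by its γH2AX signal first, and then ask whether DIS3 is enriched along it.
6. Score 20–30 cells per preparation in each of three independent experiments. Divide the number of γH2AX stripes containing DIS3 by the total number of γH2AX stripes, and multiply by 100.

You can read that percentage in the ordinary way, as the frequency of detectable recruitment at each time.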